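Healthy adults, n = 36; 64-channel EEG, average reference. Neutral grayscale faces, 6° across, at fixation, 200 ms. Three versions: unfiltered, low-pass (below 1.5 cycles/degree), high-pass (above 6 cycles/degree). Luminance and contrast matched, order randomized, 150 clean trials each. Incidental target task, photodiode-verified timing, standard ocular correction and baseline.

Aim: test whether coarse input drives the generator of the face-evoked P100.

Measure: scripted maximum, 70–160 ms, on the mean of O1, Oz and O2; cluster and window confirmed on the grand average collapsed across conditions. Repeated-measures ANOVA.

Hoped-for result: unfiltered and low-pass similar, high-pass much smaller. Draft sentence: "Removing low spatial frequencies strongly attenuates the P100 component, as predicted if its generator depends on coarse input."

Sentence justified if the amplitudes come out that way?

Let's see what else could make that number shrink. With 36 people and 150 trials each, precision should be good. A maximum is biased upward by noise, but equal trial counts should keep that bias similar. Luminance and contrast are matched, and randomization handles drift. High-pass faces might delay the peak, though a search out to 160 ms leaves room for a shift of a few tens of milliseconds.

Now, what does the maximum actually measure? It's the summed voltage from everything active beneath O1, Oz and O2, so it can fall because a positive source weakens or because a negative one strengthens. And fine detail at fixation is good at driving an early negativity from visual cortex, the N75 or C1. That tends to grow and arrive later as spatial frequency rises, so above 6 cycles per degree it could extend well into the P100 period, though labs have had mixed results on this with high-pass faces. It's also strongest near the occipital midline, right where you're measuring.

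So suppose the P100 source contributes 6 microvolts in every condition, while the overlapping negativity goes from minus 1 to minus 4. Your peak falls from 5 to 2 with no change in that source. Wouldn't the unfiltered faces show the same cancellation, since they contain fine detail too? Not necessarily. Most of their energy is coarse, and matching contrast boosts the fine detail in the high-pass version. This alternative predicts your whole hoped-for pattern.

Does the collapsed grand average protect you? It guards against choosing electrodes to favor a difference, but two conditions with a clear positivity could hide a negativity in the third. The average reference won't separate them either, and the script returns a maximum even when that's only the shoulder of a negative wave.

The P100 might really weaken, but these amplitudes alone wouldn't justify the sentence. Your existing recordings can help, so compare each condition's waveforms and scalp maps, setting Oz against lateral sites such as PO7 and PO8. A midline negativity with preserved lateral positivity would point to cancellation, while the same positive map scaled down would support attenuation. Unless you see the latter, I'd leave the generator out and write, "High-pass filtering reduced peak voltage over medial occipital electrodes between 70 and 160 ms."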